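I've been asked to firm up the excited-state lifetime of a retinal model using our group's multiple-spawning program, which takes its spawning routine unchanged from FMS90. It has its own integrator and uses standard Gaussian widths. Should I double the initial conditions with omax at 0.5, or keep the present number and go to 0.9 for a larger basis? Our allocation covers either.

Cost is the obvious objection, but the allocation settles that.

What bothers me is that the borrowed routine reads one threshold in opposite senses. If a number is both an entry requirement and an upper limit, lifting the limit also makes entry harder. At 0.9 I'd allow more redundancy while refusing children that differ modestly from their parents. I suspect that this would lengthen our lifetime, though I can't say by how much, and I'd mistake the change for convergence.

I'll take the extra initial conditions. As in FMS90, a child needs an overlap above omax with its parent at spawning, and below omax with existing functions after back-propagation. Both 0.9 and 0.1 can therefore block useful transfer. I'll stay at 0.5, within the empirical range of 0.4 to 0.6, and rerun an identical subset at both ends. If those populations disagree, I'll count the rejections from each test.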